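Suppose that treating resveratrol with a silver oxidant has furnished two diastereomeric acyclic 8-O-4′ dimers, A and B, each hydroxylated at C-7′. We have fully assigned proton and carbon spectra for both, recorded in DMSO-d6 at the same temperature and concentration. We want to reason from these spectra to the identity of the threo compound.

Ordinarily one reads 7–9 Hz as threo and 3–4 Hz as erythro, but that presumes different conformer preferences. Rapid rotation gives J(observed) = Σ pᵢJᵢ, weighting each conformer's coupling by its population. Different configurations can therefore share one average. This probably explains, though it is unproven, why both give about 6 Hz in DMSO. ROE fails too, and 7′-ethers fare no better.

We therefore need an empirical marker. Calculate δ(A) − δ(B) for C-7′ and C-8′. If both differences are about +0.5 to +1 ppm, A is provisionally threo. Check in acetone-d6, where A should then approach 7 Hz and B fall just below 6.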